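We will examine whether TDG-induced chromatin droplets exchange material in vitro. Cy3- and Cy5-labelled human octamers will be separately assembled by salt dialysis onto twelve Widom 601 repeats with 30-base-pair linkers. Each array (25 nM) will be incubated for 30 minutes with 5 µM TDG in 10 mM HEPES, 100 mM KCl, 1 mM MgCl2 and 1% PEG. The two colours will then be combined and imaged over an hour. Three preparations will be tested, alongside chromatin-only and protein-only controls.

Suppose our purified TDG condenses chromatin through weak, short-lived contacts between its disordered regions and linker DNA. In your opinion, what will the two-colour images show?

The design suits the question. The dyes are on histones, which remain largely bound to their DNA for an hour at 100 mM KCl, so movement of colour will mainly report movement of whole arrays. TDG is in 200-fold molar excess over arrays, or roughly seventeen molecules per nucleosome, and the 30-base-pair linkers provide accessible DNA. The chromatin-only control will show how much association the salt and PEG cause by themselves.

Weak, short-lived contacts should let arrays continually change partners. Droplets can then mix both by fusing and by releasing and recapturing arrays. Each array is large and makes many contacts at once, so chromatin should move more slowly than TDG itself. As a rough expectation, mixing within micron-sized droplets will take minutes to tens of minutes.

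One might ask whether regularly spaced 601 arrays favour condensation in a way that natural chromatin would not. Spacing can shift the threshold for droplet formation, but the proposed contacts need exposed linker DNA, which natural chromatin also has. More directly, both colours here use the same template, and the question is whether these droplets exchange material in vitro. Behaviour on other DNA bears on later generalisation and does not alter this prediction.

The earliest images should therefore show mostly separate Cy3 and Cy5 droplets. Touching droplets should fuse and round up, briefly showing differently coloured patches that then blend, while isolated droplets acquire the other colour more slowly. By the end of the hour, many or most should contain both labels spread through their interiors, although their colour ratios may still differ. The images should show progressive mixing, as expected of liquid-like chromatin droplets that exchange material.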